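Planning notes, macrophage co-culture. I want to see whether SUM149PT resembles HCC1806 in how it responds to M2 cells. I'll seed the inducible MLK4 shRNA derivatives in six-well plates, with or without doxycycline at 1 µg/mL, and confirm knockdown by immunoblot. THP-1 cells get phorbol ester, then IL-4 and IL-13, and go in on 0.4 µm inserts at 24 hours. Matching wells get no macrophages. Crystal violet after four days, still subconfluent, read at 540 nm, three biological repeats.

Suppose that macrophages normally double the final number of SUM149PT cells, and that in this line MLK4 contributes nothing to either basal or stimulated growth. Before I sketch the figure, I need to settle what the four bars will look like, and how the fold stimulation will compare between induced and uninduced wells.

If this experiment wrongly credited MLK4 with a role in growth, the likeliest source would be doxycycline itself. Every induced well receives both the drug and the knockdown, and an immunoblot cannot separate their effects. Doxycycline can inhibit mitochondrial translation and slow proliferation, and it crosses the insert freely, so the macrophages are exposed too.

A direct effect on SUM149PT would lower both induced bars. If it cost each 10%, they would read 0.9 and 1.8, and the stimulation would still be twofold. To distort the ratio, the drug must selectively weaken the macrophage signal or the response to it. Reducing twofold stimulation to 1.5-fold would mean losing half of the extra cells. That is a lot to expect from 1 µg/mL over four days, since marked antiproliferative and anti-inflammatory effects generally need several times that concentration or more, and these macrophages are polarised before they meet the drug. A small dip is possible, but a convincing imitation of MLK4 dependence is unlikely. A non-targeting shRNA line with and without doxycycline would identify the cause if a difference did appear.

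The readout could also mislead if macrophages contributed stain or crowding capped the stimulated wells. However, the 0.4 µm membrane keeps THP-1 cells out of the lower well, and the cultures finish subconfluent, so crystal violet should track cancer cell number reasonably well.

The figure should therefore show two matching low bars and two matching high bars. Normalised to uninduced cells alone, the values will be about 1 for uninduced monoculture, 1 for induced monoculture, 2 for uninduced co-culture and 2 for induced co-culture. Fold stimulation, calculated against each condition's own macrophage-free wells, will be about two in both cases, giving an induced-to-uninduced ratio near one despite clear knockdown on the blot.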